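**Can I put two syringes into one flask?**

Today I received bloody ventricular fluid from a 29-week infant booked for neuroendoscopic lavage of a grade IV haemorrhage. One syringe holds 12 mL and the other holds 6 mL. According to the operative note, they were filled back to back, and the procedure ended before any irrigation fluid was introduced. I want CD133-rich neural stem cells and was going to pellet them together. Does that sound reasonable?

**Best answer:** Yes, pellet them together. Samples from these operations need separating when some were collected after Ringer's solution entered the ventricles. That lavage gives cultures with a much smaller CD133-positive share, so adding it would probably cost you purity. Your note says that nothing was infused, which makes both syringes undiluted haemorrhagic cerebrospinal fluid from the same opening collection.

Go ahead now with a 10-minute spin at 370 × g. Take up the pellet in DMEM/F12 containing N2, B27, nonessential amino acids and antibiotics, plus heparin at 2 µg/mL, EGF and FGF2 at 20 ng/mL each, and LIF at 10 ng/mL. Use a Matrigel-coated flask, and don't bother removing the red cells. When you replace the medium a day or two later, you should see small aggregates among them.

From the first split onward, use 12,000 cells/cm² and allow about four days per doubling. Run your routine flow panel at passage 3, when something like 60% of cells should carry CD133, although individual infants differ considerably.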